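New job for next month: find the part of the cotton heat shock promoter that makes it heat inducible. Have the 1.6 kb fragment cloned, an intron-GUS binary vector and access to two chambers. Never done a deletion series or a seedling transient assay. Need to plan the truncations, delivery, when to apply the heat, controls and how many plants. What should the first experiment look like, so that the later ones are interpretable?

Start by showing that the full 1.6 kb fragment is heat inducible in your assay, before comparing deletions.

- Use EHA105 throughout. LBA4404 tends to give more signal in cotton, but also more wound response, which could mask heat induction.
- Infiltrate cotyledons of 10-day-old seedlings at OD600 0.8 with 165 µM acetosyringone and 0.01% Tween 20 (Silwet adds stress). Include promoterless and 35S intron-GUS controls.
- Wait 48 to 72 hours at 25 °C, since heat impairs T-DNA transfer.
- Give half 40 °C for two hours, keep half at 25 °C with matched light and humidity, and harvest after four hours' recovery.
- Use six plants per construct per temperature, repeated three times, swapping chambers.
- Measure GUS fluorometrically. By qPCR, confirm heating with an endogenous HSP and check wounding with GhWRKY40 against untouched seedlings.

Meanwhile, map the heat shock elements and make 5' truncations around them (roughly 1,200, 800, 400 and 200 bp), keeping the 3' junction identical. Compare fold induction, always including the full fragment. If cotton expresses poorly, try LBA4404, rechecking wounding, then Nicotiana benthamiana.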